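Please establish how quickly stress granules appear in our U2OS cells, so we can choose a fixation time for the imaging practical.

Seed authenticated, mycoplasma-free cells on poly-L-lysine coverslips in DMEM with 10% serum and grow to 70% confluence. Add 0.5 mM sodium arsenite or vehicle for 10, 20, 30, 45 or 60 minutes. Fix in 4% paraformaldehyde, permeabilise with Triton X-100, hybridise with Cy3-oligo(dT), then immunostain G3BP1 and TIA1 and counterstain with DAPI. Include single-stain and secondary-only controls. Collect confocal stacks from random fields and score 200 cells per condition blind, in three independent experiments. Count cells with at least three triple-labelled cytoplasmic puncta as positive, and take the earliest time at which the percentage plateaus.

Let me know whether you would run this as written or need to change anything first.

The useful comparison is between the speed of granule assembly and the spacing of the samples. Arsenite at 0.5 mM typically drives eIF2α phosphorylation within minutes, after which ribosomes need a few more minutes to run off their messages. As a rough estimate, small granules should appear at 10 to 20 minutes, and most U2OS cells should be positive by 30. The series therefore brackets the expected rise and leaves two later points to establish a plateau.

Exhaustion of the stressor is implausible. A millilitre of medium holds 500 nanomoles of arsenite, whereas roughly a hundred thousand cells contain only a few nanomoles of glutathione. Recovery should not overtake assembly either, since the arsenite remains present and dissolution generally takes an hour or more after its removal. Paraformaldehyde should arrest the cells within a few minutes, which is short relative to the sampling intervals.

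The score could saturate before the granules finish developing, because a cell with three small puncta counts the same as one with twenty large ones. That would matter for measuring maturation, but the practical needs a time when most cells show recognisable granules. Fusion is unlikely to push the count back below threshold, as these cells usually retain roughly ten or more granules at one hour.

Detection is the remaining concern. Much of the polyadenylated RNA stays outside granules, so oligo(dT) gives a diffuse background, but local enrichment is normally clear in confocal sections. Requiring three labels may miss the faintest early assemblies, which would only nudge the choice towards a more easily visible stage. The single-stain and secondary-only controls address false overlap, while vehicle wells reveal granules caused by handling.

None of these risks justifies a change, so the experiment should go ahead as written. It is very likely to identify a usable fixation time, probably around 30 to 45 minutes, with the measured plateau deciding the final choice.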